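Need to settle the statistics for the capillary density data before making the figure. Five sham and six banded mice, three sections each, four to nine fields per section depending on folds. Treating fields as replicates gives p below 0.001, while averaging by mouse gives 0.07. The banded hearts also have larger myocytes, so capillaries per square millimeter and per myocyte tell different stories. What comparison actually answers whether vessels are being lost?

Compare capillaries per myocyte between groups, with the mouse as the replicate (five versus six). Larger myocytes push capillaries apart, so density per square millimeter can fall without any vessels being lost. The p below 0.001 is pseudoreplication, since fields from one heart are not independent.

For each mouse, divide total capillaries by total myocytes across the same fields, using only transversely cut tissue from matched regions. Count myocyte outlines rather than nuclei. Compare groups with Welch's t test and report the difference with its 95% confidence interval. Then read it alongside density and myocyte size:

- A lower ratio supports capillary loss, provided myocyte number is roughly unchanged.
- A similar ratio with lower density indicates dilution by hypertrophy, although a wide interval may leave loss unresolved.
- A higher ratio with lower density suggests capillary growth that has not kept pace with the myocytes.

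Myocyte death can raise the ratio and hide vessel loss, so check for replacement fibrosis. If that is substantial, or you want to claim an absolute loss, estimate total capillary length per left ventricle as length density times tissue volume. Volume is ventricular mass divided by 1.06 g/mL, and profiles per area in true cross sections approximate length density, although rigorous stereology needs randomized orientation.

Four to nine fields per section is fine if folds were excluded by a consistent rule, ideally blind. A mixed model with sections nested within mice is a valid alternative, but will probably give much the same answer. Your 0.07 is inconclusive rather than evidence of no effect, and more mice would help far more than more fields.

For the figure, show capillaries per myocyte, capillaries per square millimeter and myocyte cross-sectional area in three panels, with one point per mouse. Report all three whichever reaches significance, and reserve the word rarefaction for a measure you have explicitly defined.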